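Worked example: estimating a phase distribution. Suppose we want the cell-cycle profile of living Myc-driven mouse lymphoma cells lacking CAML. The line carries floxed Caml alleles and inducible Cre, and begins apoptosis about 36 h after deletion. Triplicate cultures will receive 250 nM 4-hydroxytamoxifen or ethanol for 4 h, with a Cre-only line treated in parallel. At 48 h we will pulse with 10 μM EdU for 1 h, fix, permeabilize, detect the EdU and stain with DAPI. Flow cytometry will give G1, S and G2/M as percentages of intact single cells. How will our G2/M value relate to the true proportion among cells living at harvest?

The measured quantity is the fraction of intact single cells that have 4N DNA and no EdU. The target is the G2/M fraction among cells alive at harvest, so the question is whether those two populations differ appreciably.

Apoptosis will have been under way for about 12 hours, and preferential death in G1 or S could raise the G2/M percentage without any arrest. However, that would be a real change in the composition of the survivors, which is exactly what is being estimated. Selective death could be large without making the measurement wrong. It would matter only if the result were then taken as proof of a G2/M block.

A more direct risk is that dying cells are counted as living. This error would not cancel against the ethanol or Cre-only cultures, which should contain fewer of them. Apoptotic lymphoid cells, though, shrink, change their scatter and fragment their DNA, so the intact-cell gate should remove most. Some early apoptotic cells will remain, but they bias the result only to the extent that their phase distribution differs. As a rough illustration, if 10% of gated events were dying cells with 10% in G2/M, while living cells had 20%, the reading would be 19%. A large error would require both heavy contamination and a strong phase difference. A fixable viability dye and cleaved caspase-3 stain could tighten the gate further.

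The labelling itself introduces a small offset, because cells that finish replication during the one-hour pulse are EdU-positive and may be scored as S despite having just entered G2. This lowers G2/M by roughly a few percentage points in rapidly cycling cultures, and by less where cycling has slowed.

The G2/M value should therefore approximate the true proportion among living cells at harvest, probably within a few percentage points and if anything slightly low. It describes the survivors correctly, although it cannot by itself distinguish arrest from selective death.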